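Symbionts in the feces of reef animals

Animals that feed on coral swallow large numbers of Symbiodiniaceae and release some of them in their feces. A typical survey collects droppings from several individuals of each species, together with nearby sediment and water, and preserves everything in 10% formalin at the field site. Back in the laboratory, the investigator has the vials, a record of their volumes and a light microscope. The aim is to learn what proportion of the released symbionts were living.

The preservative is the important detail. Although 10% formalin kills Symbiodiniaceae, those that entered it alive reportedly continue to exclude trypan blue during brief staining, whereas those already dead admit it. The preserved material can therefore be scored by dye. Judging by intactness probably inflates the answer, since a dead cell may keep its shape.

Homogenize for about five seconds with fumes contained, and collect the filtrate through 120 µm and then 20 µm mesh. Add two parts 0.4% trypan blue to three parts filtrate. After five minutes, make eight hemocytometer counts, recognizing symbionts as round cells of 6–12 µm with a prominent pyrenoid or accumulation body. For each animal, the fraction alive at fixation is golden-brown cells divided by golden-brown plus blue cells.

The evidence for this behavior is limited, so fix healthy and heat-killed symbionts and store them like the samples. They should read brown and blue respectively, and mixtures should return their known proportions. Resort to intactness only if these controls fail to separate. Showing that cells can divide requires unfixed material.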